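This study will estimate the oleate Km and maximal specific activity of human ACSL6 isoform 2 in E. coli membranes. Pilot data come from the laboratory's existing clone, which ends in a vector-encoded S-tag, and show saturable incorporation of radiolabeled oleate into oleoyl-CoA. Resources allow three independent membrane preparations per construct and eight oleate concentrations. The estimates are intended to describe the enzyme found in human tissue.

**Constructs.** Pilot data will not supply the final estimates, because a C-terminal tag can cut ACSL6 specific activity roughly tenfold relative to an N-terminal tag without abolishing saturation. The working construct will be full-length, N-terminally His-tagged ACSL6 that terminates at its last native residue. Untagged enzyme, the pilot clone and empty vector will serve as controls. Each will be expressed alone, since C-terminally tagged protein can suppress active partners.

**Measurements.** One antibody against ACSL6 will quantify the combined 70 and 140 kDa bands. Assays will use 0.1 mM Triton X-100, ATP titrated within 1–20 mM and less than 20% conversion.

**Estimation.** Specific activity will equal the sample rate minus the empty-vector rate, all divided by ACSL6 mass. Vmax and Km will be fitted for each preparation.

**Interpretation.** His-tagged parameters will be extrapolated to tissue only if they match untagged parameters, which otherwise take precedence. Literature values from C-terminal fusions will not count as validation. Because evidence is limited and inconsistent between laboratories, the analyst must test whether the pilot tag changes Vmax, Km or neither.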